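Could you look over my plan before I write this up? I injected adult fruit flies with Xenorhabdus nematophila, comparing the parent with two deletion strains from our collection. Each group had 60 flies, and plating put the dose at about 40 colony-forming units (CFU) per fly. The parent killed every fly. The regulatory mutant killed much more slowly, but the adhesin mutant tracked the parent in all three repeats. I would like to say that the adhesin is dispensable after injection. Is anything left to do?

Test a lower dose first. Even 40 cells may overwhelm a fly so thoroughly that a mildly impaired strain looks normal. Your regulatory mutant shows only that you can detect large defects.

Dilute the parent in threefold steps until about 5–10% of flies survive. Compare all strains at that dose and at three times it, plating to confirm matching inocula. Watch for about four days, then compare each mutant with the concurrent parent by log-rank test at each dose. Until then, write "no difference was detected at 40 CFU."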